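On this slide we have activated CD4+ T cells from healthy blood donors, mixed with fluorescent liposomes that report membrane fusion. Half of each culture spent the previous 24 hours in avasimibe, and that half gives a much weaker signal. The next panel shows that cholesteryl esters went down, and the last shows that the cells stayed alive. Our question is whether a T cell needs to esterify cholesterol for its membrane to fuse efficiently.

Data like these can arise by two routes, because avasimibe suppresses both esterification and glucosylceramide synthase. Esters would fall either way. So measure plasma membrane hexosylceramide and ceramide, and see whether the first drops relative to the second against each donor's control.

Then repeat the fusion assay with pactimibe, matching the ester loss, and with a synthase knockout. Don't rely on D-PDMP, which has other targets. If only the knockout impairs fusion, favour the synthase. If only pactimibe does, with sphingolipids steady, favour esterification. The synthase's role in fusion remains unproven, so test both.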